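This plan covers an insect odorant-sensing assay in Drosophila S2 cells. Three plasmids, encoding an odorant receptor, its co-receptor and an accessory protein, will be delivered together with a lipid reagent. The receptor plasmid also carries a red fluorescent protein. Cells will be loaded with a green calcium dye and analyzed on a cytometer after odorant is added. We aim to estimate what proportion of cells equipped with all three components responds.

**Analysis population.** Red fluorescence alone will not define eligibility. Cells can take up plenty of a plasmid mixture and express only part of it, so missing components could be mistaken for a failure to respond. Each plasmid will carry a distinct reporter outside the calcium channel, and only live singlets positive for all three will enter the primary analysis.

**Controls.** Single-plasmid and dye-only samples will supply compensation. Each reporter's cutoff will come from cells given the other two plasmids.

**Outcome.** We will divide responding triple-positive cells by all triple-positive cells. Responses in partial and negative cells will be reported alongside, as will the any-positive and triple-positive fractions.

**Sample size.** We provisionally expect about half of expressing cells to be complete. This comes from limited mammalian evidence and may not transfer to S2 cells. A pilot will measure it at fixed total DNA and at a full dose of each plasmid, recording yield, intensity and toxicity. Any shortfall will be met by acquiring more cells, since added DNA is unlikely to rescue co-expression.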